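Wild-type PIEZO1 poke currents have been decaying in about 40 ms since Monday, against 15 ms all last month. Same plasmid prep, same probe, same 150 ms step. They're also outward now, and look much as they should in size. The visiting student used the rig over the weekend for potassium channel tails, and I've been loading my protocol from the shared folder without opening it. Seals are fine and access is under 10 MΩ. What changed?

Your holding potential has almost certainly changed from negative to positive, probably because the student saved over the shared protocol. PIEZO1 currents reverse near 0 mV in standard solutions and inactivate more slowly with depolarisation, so one change explains both the outward current and the 40 ms decay. The current-voltage relationship is roughly linear, so a similar size suggests a similar driving force, such as +60 instead of -60 mV.

Open the protocol and check both the holding level and the command during the poke, since a depolarising step for potassium tails could be hiding in the waveform. Compare a file from Monday with one from last month to see what was commanded. If they match, check the amplifier's own holding setting, which can add to the software command without appearing in the saved protocol. Read the actual voltage on the amplifier meter or record the voltage output during a sweep.

To confirm it, poke one cell at your usual negative potential and then at the equivalent positive one. You should get an inward current decaying in about 15 ms, followed by the slower outward one. If the voltage really is negative and the current still appears outward, use a model cell to check signal polarity and make sure you are in whole-cell mode, then try fresh solutions. An inverted signal wouldn't explain the slower decay, though.

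Keep this week's recordings separate from last month's. They may be perfectly good data at a positive potential if you can establish the voltage, but you can't convert their time constants back. Before recording again, check the gain, filter and sampling rate too, and flush the perfusion lines in case they still hold high potassium or blockers. Then restore your settings from one of last month's data files and save a read-only copy of the protocol in your own folder.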